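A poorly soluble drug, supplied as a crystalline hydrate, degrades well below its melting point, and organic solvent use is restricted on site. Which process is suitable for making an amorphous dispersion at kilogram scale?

I would use hot melt extrusion, run well below the drug's melting point. The drug only needs to dissolve in the softened polymer, and the process is solvent-free and readily makes kilograms.

First establish the temperature limit by holding drug and polymer blends at several temperatures for five to ten minutes and measuring impurities by HPLC. Use TGA and DSC to locate dehydration, taking care not to mistake water loss for decomposition. Aim to keep the actual melt, which runs hotter than the barrel, about 20 °C below the onset of degradation.

Choose the polymer to fit that window. Soluplus extrudes from about 120 to 130 °C and copovidone from about 140 to 150 °C, while Eudragit E PO runs around 120 to 140 °C and often dissolves acidic drugs well. Adding 5 to 10% triethyl citrate or PEG lowers these temperatures at some cost in storage stability. Start with 10 to 20% finely milled drug on a 16 to 18 mm twin-screw, using two kneading sections, 100 to 200 rpm and 0.5 to 1 kg/h.

Try feeding the hydrate directly, correcting the loading for its water. Don't count on that water to plasticize the melt, and remove it with a vacuum vent after the mixing sections. Dry the drug beforehand if it hydrolyses or the strand keeps foaming. Check small trials by XRD, polarized microscopy, HPLC and Karl Fischer before scaling up. If crystals remain, lower the loading or add mixing before adding heat.

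A recrystallization exotherm just after dehydration suggests a briefly disordered drug that may dissolve in a much cooler melt. In a preblend it can recrystallize before the polymer flows, so melt polymer and plasticizer upstream, cool to within the dehydration range but below the exotherm, torque permitting, and feed the undried hydrate separately just before a 90° kneading block. This won't suit every hydrate, so test it against anhydrous drug at 10% loading.

If no temperature gives both complete dissolution and acceptable purity, KinetiSol processing cuts heat exposure to seconds, though it usually means outsourcing. Cryogenic or cooled ball milling with polymer suits a drug that tolerates almost no heat, but is harder to scale and more prone to recrystallization. If the solvent restriction applies only to your site, contract spray drying is the most established fallback.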